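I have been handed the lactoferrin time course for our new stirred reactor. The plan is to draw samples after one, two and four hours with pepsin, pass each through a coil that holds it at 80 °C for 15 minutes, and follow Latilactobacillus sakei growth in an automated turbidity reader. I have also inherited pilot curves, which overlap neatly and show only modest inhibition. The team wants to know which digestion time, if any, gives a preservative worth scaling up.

Every sample passes through that coil, so any damage it causes is shared, and neat curves tell me nothing about it. A heat-stopped lactoferrin digest can be around twenty times weaker than one stopped with alkali. That could make every time point look useless.

I am tempted to argue that lactoferricin withstands heat, but I do not know that it drives the activity here. Bigger fragments or combinations of peptides may matter more. How heat would impair them remains unsettled.

I will run the reactor at 37 °C and pH 3.0 with 5% (w/v) lactoferrin, adding 30 mg of pepsin per gram of protein. At each time, I will divide the sample before it reaches the coil. One portion gets 1 M NaOH, added gradually with stirring until the pH settles at 8.0. That inactivates pepsin without heat. The other goes through the coil, and after cooling I will bring it to the same pH and salt content.

I will freeze-dry everything unfractionated, since size separation can lose activity too. Each time point needs an SDS-PAGE lane, because inhibition could come from surviving lactoferrin.

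The reader will get twofold dilutions, calculated as starting protein, plus an enzyme blank with matching salt and undigested lactoferrin. The intact protein might turn out best. I will define the minimum inhibitory concentration (MIC) as the lowest dose giving at least 50% inhibition at one fixed reading time.

For each pair, I will calculate heated MIC divided by unheated MIC. Ratios of at least four across separate reactor runs would argue for removing the coil, whereas two is within assay scatter. Support for the twentyfold figure is too slim to rescale the pilot data.

I will choose the digestion time from the unheated samples, then check our target organisms in the actual food, with any later cooking included.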